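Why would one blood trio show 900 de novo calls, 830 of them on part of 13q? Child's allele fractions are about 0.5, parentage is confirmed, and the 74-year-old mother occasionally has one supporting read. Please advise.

The likeliest cause is a large clone in the mother's blood that has lost part of 13q, through deletion or copy-neutral loss of heterozygosity. Variants she passed on from the lost haplotype then look de novo, and her remaining normal cells supply the occasional read. The other 70 calls are a normal count.

Plot her depth and B-allele fraction along chromosome 13. Allelic imbalance with reduced depth means deletion, while normal depth means copy-neutral loss. The calls should mostly be known polymorphisms on the child's maternal haplotype. Confirm with fibroblasts or hair follicles, as saliva contains leukocytes, and mask the region from both calls and denominator.

Loss involving 13q14 is associated with chronic lymphocytic leukaemia and its precursor, monoclonal B-cell lymphocytosis, so refer this through your incidental findings process. It is not itself a diagnosis.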